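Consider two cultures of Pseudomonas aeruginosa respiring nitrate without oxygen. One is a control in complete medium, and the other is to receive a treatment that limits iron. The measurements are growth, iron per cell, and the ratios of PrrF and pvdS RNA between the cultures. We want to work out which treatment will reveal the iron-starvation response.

Induction requires both sensed scarcity and the capacity to make RNA. That capacity depends on nitrate respiration, which needs iron. This probably explains why omission nearly stops growth while scarcely raising either transcript. Low growth and low cellular iron thus cannot establish induction.

It follows that iron should be restricted but obtainable. Keep 5 µM Fe(II) and 1 mM calcium, add 10 µM of the Fe(II)-binding protein calprotectin, and compare against buffer after 8 hours. Because reports conflict, confirm that your cells multiply and both transcripts rise sharply.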